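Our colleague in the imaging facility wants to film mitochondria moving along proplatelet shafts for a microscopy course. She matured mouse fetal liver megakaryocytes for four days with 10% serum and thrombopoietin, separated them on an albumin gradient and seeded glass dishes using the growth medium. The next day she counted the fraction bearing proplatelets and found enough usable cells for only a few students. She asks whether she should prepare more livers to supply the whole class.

Before using more animals, she should change what goes into the glass dishes. Serum supports the endomitotic cycles of maturation, but leaving it on mature cells reduces the fraction that make proplatelets over the next 24 hours. Its removal appears to park them in G1, the phase in which nearly all extension happens.

She should retain her four-day culture, wash the enriched cells gently in serum-free medium, and seed them at once in warm DMEM without serum. If the course later uses marrow, the same switch works even without hirudin, which those cells normally need while serum is present.

Not every laboratory sees a gain, so a rehearsal is worthwhile. She should seed three or more independent preparations in both media at one thrombopoietin concentration, then compare the percentage of megakaryocytes with beaded, tubulin-rich extensions. Viability and absolute counts will show whether she really has more cells to film.

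The class should also see a serum-containing dish, because starved cells develop more numerous, smaller tips, and she cannot assume that mitochondrial movement is unchanged.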